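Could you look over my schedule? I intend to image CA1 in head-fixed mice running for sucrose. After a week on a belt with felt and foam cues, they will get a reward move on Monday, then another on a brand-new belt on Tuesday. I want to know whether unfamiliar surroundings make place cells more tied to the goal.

Use that schedule as a pilot, because labs disagree on how much changes and you need your own baseline. It cannot establish novelty, since Tuesday's belt also comes second. There is a tactile-belt setup where the second belt draws fields toward following the reward just as strongly after days of training.

If Tuesday shows a goalward shift, add mice that run as many fixed-reward laps on belt two as on belt one before testing. Tabulate each belt separately. If those mice show the shift too, drop the claim that unfamiliarity alone explains it.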